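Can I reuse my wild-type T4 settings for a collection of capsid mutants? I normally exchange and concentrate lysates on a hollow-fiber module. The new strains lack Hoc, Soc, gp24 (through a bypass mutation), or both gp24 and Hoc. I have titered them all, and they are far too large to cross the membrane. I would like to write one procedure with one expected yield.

Give the strain lacking both gp24 and Hoc its own procedure. The membrane will hold it back, but it may stop being infectious, even at modest pressure. Hoc's small effect on heat and pH tolerance is a poor guide here.

Equilibrate Sepharose 4B in your final buffer, run that strain by gravity, and keep the void-volume fractions. Divide big lysates among several runs. This dilutes the phage, so check what titer your assay really requires, and grow a richer lysate if necessary.

Before committing any of the mutants to the module, try a small portion alongside wild type at your intended pressure, flow and number of pump passes. Leave another portion unpumped in final buffer for equally long. Titer the feed, exchanged material, concentrate and permeate in replicate that day. Recovery is (output titer × output volume)/(input titer × input volume).

Mutant-specific loss that is unexplained by the permeate, a system rinse or the unpumped control suggests mechanical damage. The evidence is slim and no safe pressure is known, so scale up only after repeat runs give enough phage.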